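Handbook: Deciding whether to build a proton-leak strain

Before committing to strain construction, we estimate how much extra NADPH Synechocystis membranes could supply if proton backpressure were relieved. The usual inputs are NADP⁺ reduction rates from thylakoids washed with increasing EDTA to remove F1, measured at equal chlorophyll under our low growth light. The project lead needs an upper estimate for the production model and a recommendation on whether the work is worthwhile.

1. Keep the raw EDTA plateau out of the model. The wash takes off phycobilisomes as well as F1, leaving uncoupled membranes short of light. A roughly twofold opportunity can look like a gain of one third, and a worthwhile project could be rejected.

2. Strip with 10 mM EDTA and wash into 10 mM MgCl₂, so that uncoupling is thorough and the chelator is gone.

3. Return purified phycobilisomes to treated and untreated membranes, because this correction matters most. Per milliliter, use 5 µg chlorophyll with antennae containing about 18 µg phycocyanin and 9 µg allophycocyanin. Leave for 20 minutes in the dark at room temperature, pellet, and assay. Repeat with more until the rate holds steady.

4. Verify the ceiling using reconstituted, untreated membranes with 2 mM ADP and 5 µM FCCP. Stripped samples that lag may be damaged or retain F1.

5. Divide the restored, stripped rate by the restored, coupled rate, and base the recommendation on that ratio. Measure it at your own irradiance, since support for a doubling is narrow and living cells may gain less.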